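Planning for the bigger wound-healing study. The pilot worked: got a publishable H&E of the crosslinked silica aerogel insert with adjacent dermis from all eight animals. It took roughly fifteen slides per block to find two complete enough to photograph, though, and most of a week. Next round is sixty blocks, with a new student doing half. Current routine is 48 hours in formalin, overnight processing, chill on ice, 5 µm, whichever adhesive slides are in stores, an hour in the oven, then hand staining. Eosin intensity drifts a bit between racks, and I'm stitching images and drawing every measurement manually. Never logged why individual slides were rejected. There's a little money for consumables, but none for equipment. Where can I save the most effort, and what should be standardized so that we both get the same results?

Your biggest saving is in getting more intact sections, since the pilot rate would mean 900 slides. I suspect poor adhesion, because polyurea-crosslinked silica aerogel readily washes off charged, silane and poly-L-lysine slides during staining. Egg albumin can hold it through H&E, so spend the money on plain glass, Mayer's egg albumin and fresh blades. Smear the albumin thinly, drain sections, dry them flat overnight at 37 °C, then bake for an hour at 60 °C.

First, sort the pilot rejects, if you kept them, into torn, folded, lifted and badly stained. Then compare albumin with your current slides on two pilot blocks, inspecting before and after staining, since the gain is uncertain, especially with another crosslinker. Loss during staining calls for the better adhesive and gentler rinses. Damage beforehand calls for a fresh edge, slower cutting or 7 µm, with tape transfer as the fallback. The insert is hard, so still allow for spare sections.

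Keep your fixation and processing, and write one sheet fixing orientation, sampling depth, thickness, slide coating, bath temperature, drying and acceptance criteria. Log each rejection, and take the first acceptable section at each level to avoid selection bias. For eosin, time both the stain and the following alcohols, replace them on a schedule, and include a control section per rack.

Fix the camera settings, batch the stitching in Fiji, and script measurements in QuPath, both of which are free. Have the student practice on pilot blocks, split treatment groups evenly between you, and both measure the same ten blinded images before starting.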